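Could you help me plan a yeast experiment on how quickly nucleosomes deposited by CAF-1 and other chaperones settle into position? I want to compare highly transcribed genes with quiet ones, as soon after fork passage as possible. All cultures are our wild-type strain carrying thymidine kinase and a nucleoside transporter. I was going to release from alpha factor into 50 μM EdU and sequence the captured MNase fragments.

Releasing into EdU is the standard approach, and its weakness appears in cac1Δ, where this dose can provoke the checkpoint and obstruct S phase. Comparisons with that mutant call for isotope labelling and CsCl separation in both strains. Your comparison is between gene classes within wild-type cells, which tolerate the dose, so go ahead.

1. Release into 50 μM EdU and fix closely spaced samples as S phase begins, following DNA content as usual.
2. Digest with MNase, purify the DNA and save some input. Attach biotin by click chemistry, capture on streptavidin, and sequence both pools.
3. Confirm that early captured reads cluster at origins. For isolated origins, divide the one-sided distance holding half the reads by 1.6 kb/min to estimate DNA age.
4. Compare promoter-aligned peaks with input for each expression class, using genes at similar distances from early origins.

EdU gives about twentyfold enrichment and reaches DNA around three minutes old. Concentrate your effort on the first samples, because wild-type organization is roughly 90% restored within five minutes of replication.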